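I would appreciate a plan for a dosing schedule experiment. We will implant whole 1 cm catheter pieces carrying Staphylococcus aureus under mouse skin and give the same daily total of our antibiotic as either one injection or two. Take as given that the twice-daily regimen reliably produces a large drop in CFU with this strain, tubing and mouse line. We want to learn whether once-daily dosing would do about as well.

Stay with your whole pieces. The time to reconsider them is when a systemic drug is untested on them or seems to do nothing, because intact tubes may make an active antibiotic appear ineffective. In that situation you would run them alongside pieces split lengthwise and implanted lumen down. Your antibiotic already clearly works on this exact preparation, so the model can show its effect and an extra pilot would use animals needlessly.

Prepare all the implants from one batch of tubing and one inoculum, and plate a few spares to verify even attachment. Randomize mice to vehicle, once-daily or twice-daily treatment. Give the once-daily group vehicle at the second dosing time so that handling matches. Start after untreated counts have plateaued, and remove all implants on the same day.

Decide beforehand how much loss of effect you would accept, and size the groups for that margin. Average log10 CFU within each mouse and calculate each schedule's reduction from vehicle. Adopt once-daily dosing if the confidence interval for the difference between schedules rules out an unacceptable loss. Otherwise, keep two injections.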